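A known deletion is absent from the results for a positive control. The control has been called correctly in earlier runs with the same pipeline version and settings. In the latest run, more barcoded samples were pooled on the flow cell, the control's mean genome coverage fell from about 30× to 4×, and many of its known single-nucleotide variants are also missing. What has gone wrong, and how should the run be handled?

The control was almost certainly undersequenced because too many samples shared the flow cell. At 4×, a heterozygous deletion averages only two supporting reads, and the missing single-nucleotide variants fit the same explanation.

1. Fail the run for reporting, and treat negative results as inconclusive. Don't loosen the calling thresholds.
2. Check yield per barcode. Uniformly low coverage means overpooling or poor total yield, while a low control alone suggests unbalanced pooling. Many unclassified reads suggest a demultiplexing problem.
3. Resequence the control and all low samples at the previous pool size, requantifying and balancing the libraries. Merge reads from both runs to reach about 30×.
4. Confirm that the control's variants return before releasing results. If they don't, check its identity.

Add a minimum coverage check before calling in future.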